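A membrane researcher would assume that an oil pretreatment that seals pure lipid films will also seal lipid-polymer blends. With silicone oil in the mixture, however, the blend can leak, possibly because residual oil disturbs its packing. The material then gets blamed for a shared procedure that suited only its rival.

Exercise

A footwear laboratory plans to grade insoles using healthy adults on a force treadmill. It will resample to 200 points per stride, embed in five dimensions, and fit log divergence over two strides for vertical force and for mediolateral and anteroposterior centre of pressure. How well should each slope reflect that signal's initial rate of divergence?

Solution

One procedure again serves unlike subjects, and its fit to each will be read as their own property. The window corresponds to the oil. Expect a reasonable mediolateral slope, a vertical slope flattened by plateau, and an anteroposterior slope describing an unfinished rise. Vertical force will look misleadingly stable.

These expectations come from observed timings, which waveform period doesn't predict: about 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral, and longer for anteroposterior. The membranes can share a different oil, but no single window matches all three rises. Instead, follow each curve to its plateau, fit the portion from 10% to 90% of its climb, and check by eye that this covers the steep part.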